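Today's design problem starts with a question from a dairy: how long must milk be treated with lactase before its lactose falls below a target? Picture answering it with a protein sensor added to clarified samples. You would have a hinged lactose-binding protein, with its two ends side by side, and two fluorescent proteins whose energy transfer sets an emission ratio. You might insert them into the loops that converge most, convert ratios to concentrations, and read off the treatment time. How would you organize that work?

Build fusions to the two ends alongside your loop insertions, and compare them before you measure any milk. The treatment time depends on detecting small differences near the target, so it depends on finding a responsive sensor.

Why look beyond the loops? Energy transfer is governed by how the fluorophores point as well as how far apart they sit. In ParM, a hinged protein that binds ADP, fusions to the adjacent ends make a sensor whose ratio changes by up to about a tenth in solution. They also supply more candidates in bacterial screens than two loops that close by about 20 Å. We cannot assume the same order for a lactose binder, but if it holds, a loops-only search would skip the richer source of sensors.

So take the donor mTFP1 and the acceptor mVenus. Use each native protein and four circular permutants, versions with their chain ends moved, to make 25 combinations. Put the same combinations into both designs.

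Screen equally many clones from each, with and without lactose, holding pH steady. Work with desalted lysates or purified protein so that carried-over ligand cannot saturate the sensor. You want the two emission peaks to move reproducibly in opposite directions, and either direction will do.

Purify your leaders and run a mutant that cannot bind beside them. Should it respond, repair the assay. Should neither library respond, check binding and move to other sites. Favor insertions if they respond better, and keep end fusions if they tie or win.

Now try three, five and seven residues in each linker, and use donor lifetime to confirm that transfer changes reversibly. Titrate lactose, competitors and mixtures, including the glucose and galactose that lactase releases. Recalibrate in clarified milk. Then measure your time course with that sensor and report when lactose falls below the target.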